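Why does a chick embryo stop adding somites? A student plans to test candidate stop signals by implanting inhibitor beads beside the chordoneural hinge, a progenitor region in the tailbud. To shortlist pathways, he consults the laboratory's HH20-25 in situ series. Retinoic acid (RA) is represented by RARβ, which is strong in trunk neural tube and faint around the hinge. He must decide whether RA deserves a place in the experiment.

Such images arise when RA activates receptors that drive transcription through a gene's response elements. Each stain therefore reflects both the signal and that gene's sensitivity in those particular cells.

**1. Should he drop RA from the shortlist?**

No. RARβ underreports signalling in the late chick tailbud, so he would discard a pathway that is active there. The trunk signal cannot vouch for sensitivity in the hinge.

**2. What should guide the placement and timing of his beads?**

He should stain sections for Crabp2, whose elements are DR1/DR2 instead of DR5. It normally marks mesoderm progenitors at HH19-22 and enters the neural hinge by HH24. Beads intended to prevent that response must go in beforehand.

**3. What must he establish before interpreting somite counts?**

He must show that his treatment blocks signalling locally. He should compare RAR and RXR antagonist beads with vehicle beads, developing the Crabp2 stains together. Staining should weaken in roughly three quarters of embryos, but that estimate rests on small samples, so he needs several per group. Whether RA ends elongation remains a separate question.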